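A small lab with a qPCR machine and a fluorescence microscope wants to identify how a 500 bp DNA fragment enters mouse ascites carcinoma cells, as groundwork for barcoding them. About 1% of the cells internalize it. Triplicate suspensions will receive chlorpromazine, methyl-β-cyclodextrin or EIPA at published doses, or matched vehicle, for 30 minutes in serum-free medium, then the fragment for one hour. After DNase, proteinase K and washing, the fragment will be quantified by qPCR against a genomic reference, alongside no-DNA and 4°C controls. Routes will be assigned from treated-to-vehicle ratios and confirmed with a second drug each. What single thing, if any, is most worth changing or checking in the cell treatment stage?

Your qPCR will count any fragment that survives DNase and stays with the pellet, so the question is whether the drugs can change that amount without blocking an entry route. Surface-bound DNA should largely be removed by digestion and washing, and the 4°C control estimates what remains. Uniform cell loss is corrected by the genomic reference. Serum-free medium limits degradation of the fragment, and any carried-over nuclease should affect drug and vehicle tubes similarly.

Membrane damage is harder to dismiss. Chlorpromazine is a membrane-active amphiphile and methyl-β-cyclodextrin extracts cholesterol, and doses tolerated by other cells may injure yours over 90 minutes without serum. A cell that leaks briefly and reseals could trap the fragment and protect it from DNase. With only 1% of cells normally taking it up, a small leaky population could mask real inhibition. Conversely, if the cells that normally internalize it become permanently leaky or lyse, their fragment will be digested or washed away, while the other 99% keep the genomic reference almost unchanged. That would look just like a blocked route.

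Your vehicle and no-DNA controls would reveal neither effect, and a second drug could agree with the first because it is similarly toxic. Even a bulk viability count is insufficient, since a suspension could remain 95% viable after losing every cell of interest. Your microscope, however, lets you look at those cells directly.

The main risk is mistaking injury to this rare population for inhibition, so I would first check that it tolerates each dose. Load cells with fluorescently labelled fragment, wash, apply each drug or vehicle for the full 90 minutes without serum, and include a membrane-impermeant viability dye throughout. Count fragment-positive, dye-negative cells per volume, scoring several thousand cells per condition, and use only doses that preserve that count without increasing dye entry in the rest.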